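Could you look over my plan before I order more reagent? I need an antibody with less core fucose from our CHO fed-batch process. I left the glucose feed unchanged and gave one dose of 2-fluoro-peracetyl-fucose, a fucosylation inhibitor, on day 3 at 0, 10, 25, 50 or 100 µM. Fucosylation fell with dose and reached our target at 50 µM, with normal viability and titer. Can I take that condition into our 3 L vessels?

Yes, go ahead. I would question the dosing if a precursor such as plain L-fucose had done nothing on top of full glucose. You would then retest it as a substantial share of the sugar feed, checking for yourself because experience varies between labs.

Your compound is an inhibitor that works at micromolar levels, so a bolus suits it. Keep the glucose feed, add 50 µM on day 3, and run a vehicle control alongside. Measure glycans, viability and titer again, since the response may change in pH-controlled vessels.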